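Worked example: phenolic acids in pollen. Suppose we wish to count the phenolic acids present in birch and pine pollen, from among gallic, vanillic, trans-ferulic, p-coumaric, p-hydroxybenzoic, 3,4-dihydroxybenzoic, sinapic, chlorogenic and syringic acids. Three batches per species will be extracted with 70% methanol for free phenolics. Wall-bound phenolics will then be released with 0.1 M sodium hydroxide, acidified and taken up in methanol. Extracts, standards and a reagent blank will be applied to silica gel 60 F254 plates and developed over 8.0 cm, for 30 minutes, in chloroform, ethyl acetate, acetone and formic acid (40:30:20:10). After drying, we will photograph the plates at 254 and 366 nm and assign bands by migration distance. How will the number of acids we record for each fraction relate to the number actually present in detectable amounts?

I'll follow the acids out of the grain. Aqueous methanol takes the free acids, along with flavonoids and soluble conjugates that can make bands of their own. Mild alkali then releases accessible esters, leaving ether-linked material and much of the sporopollenin behind. It also hydrolyses chlorogenic acid to caffeic and quinic acids and, in air, oxidises gallic acid and some 3,4-dihydroxybenzoic acid. Acidification and transfer into methanol won't reverse this, so weak bands could disappear from the bound fraction, although ferulic and p-coumaric acids should largely survive.

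The survivors then reach the silica, where I need each to occupy its own position. Formic acid keeps the carboxyl groups protonated, so migration depends largely on the remaining hydroxyls. Chlorogenic acid should stay low, with gallic and then 3,4-dihydroxybenzoic acid above it. However, the other six each have one phenolic hydroxyl and one carboxyl group, and this fairly strong solvent should carry them up close together. With bands roughly 3 to 5 mm wide over 8 cm, I need Rf differences of about 0.05. Six resolved acids would have to be evenly spread over at least 2 cm, which I doubt. Vanillic, ferulic, p-coumaric and p-hydroxybenzoic acids look especially likely to merge, and several are plausible together in pollen.

At the photograph, fluorescence at 366 nm can flag ferulic or sinapic acid, but cannot tell me what lies beneath them. Unrelated pollen compounds could add a false match, though probably too few to offset the merging.

I therefore expect to record fewer acids than are detectably present, particularly in the wall-bound fraction, with one band potentially representing three or four. The standards will reveal the overlap without resolving it. I would report such bands as unresolved groups and obtain the count by reversed-phase HPLC with diode-array or mass detection, carrying standards through the hydrolysis to measure losses.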